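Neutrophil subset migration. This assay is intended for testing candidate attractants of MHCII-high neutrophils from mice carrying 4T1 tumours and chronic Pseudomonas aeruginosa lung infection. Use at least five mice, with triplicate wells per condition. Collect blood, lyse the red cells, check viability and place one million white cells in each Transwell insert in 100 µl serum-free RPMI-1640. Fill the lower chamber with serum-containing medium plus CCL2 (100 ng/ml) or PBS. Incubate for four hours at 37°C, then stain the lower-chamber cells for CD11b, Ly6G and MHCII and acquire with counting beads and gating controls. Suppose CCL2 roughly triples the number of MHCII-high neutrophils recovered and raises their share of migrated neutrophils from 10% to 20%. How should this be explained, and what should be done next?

The counts and proportions can first be combined. For every 100 neutrophils recovered in the control, 10 are MHCII-high. With CCL2 there are 30 among 150, so the remaining neutrophils rise only from 90 to 120. The subset therefore increases threefold against about 1.3-fold for the rest. Serum is present in both conditions, and a uniform increase in movement would not change the proportions.

One alternative is that CCL2 changes MHCII expression or survival after cells cross. It would have to convert about one in seven of the other migrated neutrophils, or rescue a subset that otherwise loses two thirds of its cells. Neither is likely within four hours in serum, and CCL2 is not a typical inducer of MHCII.

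Another is that CCR2-bearing monocytes respond first and release neutrophil attractants. This is possible in unsorted blood, although 4T1-bearing mice usually have a strongly neutrophil-dominated white cell population. To explain the result, the secondary signal would have to accumulate quickly, form a gradient and favour the MHCII-high subset. A general neutrophil attractant could more readily explain the modest rise in the other cells. Since neutrophils can acquire CCR2 during chronic inflammation, greater responsiveness of the subset is the simpler explanation, though this assay does not identify the responding receptor or cell.

The result is best read as preferential migration of MHCII-high neutrophils in response to CCL2, probably through CCR2. The next steps are to measure CCR2 on both subsets, express recovery as a percentage of each subset's input, and test a dose series with CCR2 blockade. Equal CCL2 in both chambers will separate directional attraction from increased motility. Repeating with purified neutrophils will establish whether the action is direct, since blockade in the mixture also affects monocytes. CCL2 neutralisation in the mice can then test whether it contributes to recruitment into the lung.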